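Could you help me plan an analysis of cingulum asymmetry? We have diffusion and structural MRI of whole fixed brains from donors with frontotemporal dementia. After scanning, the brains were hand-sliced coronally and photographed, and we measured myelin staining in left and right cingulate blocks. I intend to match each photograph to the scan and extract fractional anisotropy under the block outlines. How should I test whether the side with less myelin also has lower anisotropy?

The standard route fits each photograph as one smooth surface, and that could manufacture asymmetry. As the fissure widens or closes, the hemispheres probably shift front to back, so a shared surface may sample one cingulum at the wrong level. Settle the locations before doing statistics.

Mask each hemisphere in 3D on the structural scan and register the photograph to each separately, using modality independent neighborhood descriptors. Progress through rigid, affine, and in-plane fits, the last with about 32 control points. Then optimize those points in all three directions at once. Depth corrections can approach 7 mm, so avoid a 3 mm bound.

Merge the mappings as T = wT_left + (1 − w)T_right, with w fading from one to zero over a midline band that aligns the callosum without folds. This has only been judged by eye, so measure landmark error independently on both sides.

Next, refine each section linearly against MRI within about 2 mm of depth. Only then extract anisotropy from the aligned diffusion maps and regress its left-right difference on the staining difference, with one pair per donor.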